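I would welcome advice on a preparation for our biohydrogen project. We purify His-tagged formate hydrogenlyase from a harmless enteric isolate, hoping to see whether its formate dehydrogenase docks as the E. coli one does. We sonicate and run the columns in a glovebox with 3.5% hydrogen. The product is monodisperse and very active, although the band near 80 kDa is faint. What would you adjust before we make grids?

Most people would try gentler lysis and stricter oxygen exclusion. I would test the atmosphere first. With the E. coli enzyme, changing the lysis method does not rescue the dehydrogenase, FdhF. It is almost entirely lost during purification under hydrogen and partly retained in air, so the conditions that protect the cofactors can cost you the very contact you want.

Keep growing the cells fermentatively. Divide one harvest, and take one half through your usual routine and the other through the same steps on the open bench. Use the same buffers for both; 1 mM DTT is compatible with retention in E. coli. Run the gel-filtration fractions on a gel, verify the 80 kDa protein by mass spectrometry, and compare its amount relative to the tagged subunit. This check matters because the precedent is a single enzyme in a single laboratory.

If the bench sample carries more, scale up and freeze grids in air. Accept partial occupancy and a steep fall in activity, report the docking as that of air-exposed protein, and reserve the glovebox for catalysis.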